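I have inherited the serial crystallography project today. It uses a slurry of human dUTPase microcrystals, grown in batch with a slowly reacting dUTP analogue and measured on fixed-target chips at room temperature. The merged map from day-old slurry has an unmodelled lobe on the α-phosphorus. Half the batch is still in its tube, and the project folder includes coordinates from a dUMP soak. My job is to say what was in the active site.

A quick fit with those coordinates could have me announcing a pentacovalent intermediate that isn't there. Soaked dUMP can relax away from the attack axis, whereas dUMP born in the lattice can hold its new oxygen there, even with no metal or leaving group visible.

So I'll age the remaining slurry, adding no analogue, and load chips until omit maps show only monophosphate. I'll build that pose afresh and refine it with substrate at complementary occupancies against the day-old data. The precedent is a single enzyme, so I'll overlay both product poses to check.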